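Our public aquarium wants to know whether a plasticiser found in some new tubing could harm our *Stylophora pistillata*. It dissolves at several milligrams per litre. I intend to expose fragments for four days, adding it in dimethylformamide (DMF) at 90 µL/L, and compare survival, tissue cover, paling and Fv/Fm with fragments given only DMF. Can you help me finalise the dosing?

Use seawater alone. Stir in excess plasticiser, in glass, for at least 48 h at tank temperature, let it separate for at least an hour, and dilute the droplet-free central 80%.

Below your planned dose, DMF can make *Montipora digitata* extrude its digestive filaments while all your chosen measures look normal, so your comparison group might be stressed unnoticed. Your species may differ. If you need DMF, stay at or below about 6 µL/L and count fragments with extruded filaments under a stereomicroscope in both DMF and seawater controls. An excess with DMF calls for less solvent and cautious interpretation.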